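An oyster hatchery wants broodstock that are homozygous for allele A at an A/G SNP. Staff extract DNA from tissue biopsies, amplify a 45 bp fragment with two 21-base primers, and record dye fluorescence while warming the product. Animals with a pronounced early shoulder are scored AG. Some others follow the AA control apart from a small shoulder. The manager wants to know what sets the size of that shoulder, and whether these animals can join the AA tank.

Scoring them AA could put heterozygotes into the breeding tank, as the origin of the shoulder shows.

An AG animal starts with equal allele copies. Suppose its G chromosome mismatches a primer, even at the 5' end, and effectively starts d cycles late. Copies incorporate the primer and subsequently double equally, preserving an A:G ratio of 2^d to 1. The A fraction is thus p = 2^d/(1 + 2^d).

Random reannealing creates two kinds of early-melting heteroduplex, each with frequency p(1-p), totalling 2p(1-p). No delay gives 50%. A two-cycle delay gives p = 0.8 and 32%, while AA duplexes rise from 25% to 64%. The curve consequently approaches AA.

This is an idealised model with little direct evidence for 5' mismatches, so check the animals. Repeat the doubtful samples, then sequence about 500 bp using primers outside the fragment from a doubtful oyster, a clear AG and an AA. Replace the assay if either primer site varies. Sequence some additional apparent AA animals too, because the shoulder vanishes as p approaches 1.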